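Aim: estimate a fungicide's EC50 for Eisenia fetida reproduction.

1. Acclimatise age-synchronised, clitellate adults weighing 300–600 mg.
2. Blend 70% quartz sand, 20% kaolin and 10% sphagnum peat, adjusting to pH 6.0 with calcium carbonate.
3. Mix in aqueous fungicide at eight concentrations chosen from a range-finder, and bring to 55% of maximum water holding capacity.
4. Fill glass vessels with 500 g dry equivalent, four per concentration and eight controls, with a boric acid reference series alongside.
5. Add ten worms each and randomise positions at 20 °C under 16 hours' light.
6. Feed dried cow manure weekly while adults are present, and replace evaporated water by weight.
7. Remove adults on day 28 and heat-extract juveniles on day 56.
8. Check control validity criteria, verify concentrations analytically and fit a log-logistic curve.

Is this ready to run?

I start with whether the animal suits the soil and the schedule. Artificial soil reproduction tests were built around compost worms such as Eisenia fetida, which tolerate this mixture, feed on surface manure and breed quickly at 20 °C. Clitellate adults of this weight should lay cocoons throughout the first four weeks, and another four weeks allows hatching. The pH, moisture and stocking density all suit them.

The chemical is the next thing I would question. Mixing it in water relies on it dissolving or dispersing evenly, and a volatile or unstable substance could give less exposure than intended. The fungicide is described as aqueous, though, and concentrations will be verified, so I have no grounds to demand a solvent or a different dosing method. Ten percent peat may bind a hydrophobic compound and raise its apparent EC50 relative to a leaner soil. That is a normal feature of a value measured in this defined medium, and it does not invalidate the estimate.

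Could a fungicide reduce reproduction indirectly by suppressing microbes that the worms eat? It might contribute, but fresh additions of manure limit the effect, and the aim does not require a mechanism. Stopping weekly feeding after the adults leave is also reasonable, since hatchlings eat little, can use what remains from the last ration, and could be harmed by accumulating mouldy food.

I also wonder about counting, because heat extraction depends on juveniles moving to the surface. Sluggish animals could be missed, but nothing stated suggests paralysis at the relevant concentrations, and live juveniles normally respond strongly to heat. Eight concentrations chosen from a range-finder should bracket the midpoint, while the control criteria and boric acid series will reveal an unproductive or insensitive culture.

I would run it as planned. I am confident that the design can give a defensible reproduction EC50 for this soil, and the risk of a misleading result looks low provided the planned checks pass.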